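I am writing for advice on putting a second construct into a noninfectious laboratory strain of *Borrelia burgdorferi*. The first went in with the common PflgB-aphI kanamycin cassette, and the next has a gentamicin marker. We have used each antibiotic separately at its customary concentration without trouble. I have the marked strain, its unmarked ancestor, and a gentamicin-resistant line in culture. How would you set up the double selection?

Plan on at least 80 µg/mL gentamicin alongside 200 µg/mL kanamycin. Simply combining your customary doses can fail, because the resident cassette can roughly quadruple gentamicin tolerance and let the parent grow through 40 µg/mL.

Most importantly, test the marked parent before you transform it. Its ancestor would give a misleadingly low answer, so use that and your resistant line only as controls.

1. Set up duplicate twofold gentamicin series for all three, combining 100 µL of drug at twice its final strength with 100 µL of culture at 20,000 cells/mL.
2. Hold them at 34°C under 5% CO2 for four days or more, then inspect at least five dark-field views per well. One motile spirochete counts as growth.
3. Several days later, find the lowest dose with neither motility nor yellowing.
4. Select at or above the parent's endpoint, keeping the 80 µg/mL floor and staying far below the resistant line's endpoint.

This guidance rests on limited liquid-culture evidence, so recheck it if you plate in semisolid medium. Include an equally dense no-DNA control throughout, and genotype candidates by PCR.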